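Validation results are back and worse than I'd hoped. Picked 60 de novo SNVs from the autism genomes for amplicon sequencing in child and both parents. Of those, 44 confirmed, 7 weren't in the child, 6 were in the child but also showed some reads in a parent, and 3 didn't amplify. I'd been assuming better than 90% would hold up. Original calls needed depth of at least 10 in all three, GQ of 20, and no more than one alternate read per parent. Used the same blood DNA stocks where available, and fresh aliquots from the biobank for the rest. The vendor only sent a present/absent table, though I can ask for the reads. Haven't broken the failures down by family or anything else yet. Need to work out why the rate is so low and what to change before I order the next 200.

My best bet is permissive filtering, although your rate is 77% (44/57), since failed amplicons are uninformative.

First split the failures by family and DNA source. Clustering in fresh aliquots suggests mix-ups, so fingerprint those against the genomes. Also request the vendor's reads.

The seven absent calls are probably artefacts, so check their original alignments for weak support and repeats. For the six, parental allele fractions near 50% mean missed inheritance, a few percent suggests mosaicism (still de novo), and levels matching unrelated samples are noise, potentially bringing you to 88%.

Next time, try depth 20, GQ 30, child allele fraction 0.3 to 0.7 and no parental alternate reads, excluding segmental duplications and common gnomAD variants. Check how many of the 44 survive, then pilot 30 new calls before ordering the rest.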